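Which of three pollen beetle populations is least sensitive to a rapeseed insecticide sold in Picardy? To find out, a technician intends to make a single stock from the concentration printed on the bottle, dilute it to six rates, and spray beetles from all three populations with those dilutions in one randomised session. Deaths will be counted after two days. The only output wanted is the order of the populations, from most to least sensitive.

All three populations will receive dilutions of a single stock, and that decides the analysis.

Let k be the bottle's true active content divided by its printed content. Dilution preserves this ratio, so a nominal rate R delivers k × R. For crop insecticides and fungicides on the French market, assays put the ratio between about 0.75 and 1.4. Any real departure from 1 matters when someone needs an absolute lethal rate in grams of active ingredient.

Beetles respond to what they receive. If a true rate T kills half of a population, the curve fitted to nominal rates has its midpoint at N = T ÷ k. For populations A and B, it follows that:

N(A) ÷ N(B) = [T(A) ÷ k] ÷ [T(B) ÷ k] = T(A) ÷ T(B).

The factor cancels for every pair, so measuring the bottle's strength could not alter their order. The technician should dose from the label, fit the three mortality curves, and rank the populations by their nominal midpoints with the usual confidence intervals.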